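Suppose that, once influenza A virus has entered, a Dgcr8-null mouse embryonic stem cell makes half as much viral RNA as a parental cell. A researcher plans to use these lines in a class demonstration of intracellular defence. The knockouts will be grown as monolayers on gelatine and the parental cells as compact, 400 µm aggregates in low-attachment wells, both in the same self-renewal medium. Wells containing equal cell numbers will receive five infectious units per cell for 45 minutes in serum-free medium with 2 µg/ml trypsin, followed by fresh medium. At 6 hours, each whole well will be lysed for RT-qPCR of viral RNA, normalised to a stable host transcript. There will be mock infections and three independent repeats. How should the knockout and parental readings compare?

Picture the class getting the wrong answer with clean mocks, a steady host transcript and three agreeing repeats. Working backwards, we lysed every cell in each well, but none of those checks told us how many cells the virus reached.

In the monolayer, nearly every cell is exposed, and five infectious units per cell would ideally infect about 99%. In a compact 400 µm aggregate, virus binds to the outside and penetrates poorly in 45 minutes. Trypsin at 2 µg/ml is far too dilute to disperse the aggregate, and six hours allows essentially one replication cycle, with little inward spread.

We can size this roughly. With a radius of 200 µm and cells about 12 µm across, the outer layer holds about 17% of the cells, and two layers hold about 32%. The uninfected interior still supplies host transcript. If an infected parental cell makes one unit of viral RNA, the parental well averages about 0.2 to 0.3, whereas the knockout well averages about 0.5. Reaching only half of the parental cells would already erase the expected difference, and we are probably well below that.

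Could the outer cells compensate by receiving more virus each? They might partly, but the aggregates offer much less surface for capturing the inoculum, and RNA output at six hours tends to level off as multiplicity rises. We would need about three to six times the usual output per exposed cell to restore the intended comparison, which is unlikely.

We should therefore expect the knockout reading to be higher than the parental one, by very roughly 1.5 to 3 times, even though each infected knockout cell makes half as much. The demonstration would probably teach the reverse of the truth. We should grow both lines as comparable monolayers on gelatine and confirm similar infected fractions by nucleoprotein staining, after which the knockout should read about half of the parent.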